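Does asking for less guarantee getting little? Yeast geneticists who fear premature gene expression may choose GALL, a shortened, weak version of a sugar-controlled switch. Yet in raffinose, the sugar used before induction, it leaks more than the original, probably because shortening damages repression. How a control behaves when on tells you little about its floor.

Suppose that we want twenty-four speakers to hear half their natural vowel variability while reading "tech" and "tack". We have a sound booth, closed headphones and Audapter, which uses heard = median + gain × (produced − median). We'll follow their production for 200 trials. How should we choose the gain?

The formula invites us to pick 0.5, much as a weak output invites us to pick GALL. Both choices assume that the low end behaves as advertised. Our floor has a different source, probably tracking and filtering errors that rival the small natural deviations. Although 0.5 is untested, it would probably deliver more variability than intended, and we could underestimate how speakers respond to halving it.

In one Audapter implementation, even gain 0 leaves about half the measured deviation, despite accurate magnification. So begin the pilot at 0. Record microphone and headphones, and have an independent offline tracker measure both at mid-vowel. Express distances from the baseline median in cents, and divide the heard mean by the produced mean. Confirm that gain 1 gives about 1, since measurement error can inflate the ratio. Then stay near 0 unless your ratio there is clearly below 0.5.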